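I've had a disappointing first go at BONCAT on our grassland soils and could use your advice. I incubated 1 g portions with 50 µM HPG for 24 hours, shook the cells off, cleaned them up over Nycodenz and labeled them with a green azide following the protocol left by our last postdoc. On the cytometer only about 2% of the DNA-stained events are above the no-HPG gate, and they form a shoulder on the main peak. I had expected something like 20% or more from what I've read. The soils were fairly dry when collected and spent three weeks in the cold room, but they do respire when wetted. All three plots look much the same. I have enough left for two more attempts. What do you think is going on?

That shoulder suggests weak labeling, so 2% probably underestimates activity. I'd suspect these, in order:

1. Too little HPG reached active cells. Prewet for two or three days at room temperature, then try 0.5 to 1 mM in enough water to wet everything. This measures activity after rewetting.
2. The click was weak. Use fresh 5 mM ascorbate, premixed 100 µM copper and 500 µM THPTA, and no EDTA.
3. Green background is hiding positives. Wash three times and try AF647 picolyl azide.

Before using more soil, click HPG-fed E. coli alone and mixed with leftover extract. Failure in both implicates reagents, failure only in the mixture means soil interference, and two bright results point to uptake.

Then compare 50 µM with 1 mM on one plot, with no-HPG and killed controls, saving your last attempt for all three.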